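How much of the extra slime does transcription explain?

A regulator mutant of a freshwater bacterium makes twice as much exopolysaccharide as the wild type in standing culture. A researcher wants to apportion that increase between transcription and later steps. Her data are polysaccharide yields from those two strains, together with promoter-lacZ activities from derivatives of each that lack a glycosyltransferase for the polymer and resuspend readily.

Reporter activity reflects every mutation present, including their interactions. Write wild-type activity as A, the regulator mutant's as AR, the glycosyltransferase mutant's as AG, and the double mutant's as ARGI, where I is the interaction.

Her ratio is ARGI/AG = RI. Thus G cancels but I remains, and an apparent doubling could conceal R near one, wrongly crediting transcription with everything.

She should measure R in matrix-intact reporter strains grown standing, and apportion using that value. Evidence on I is scarce, so she should estimate it separately as the deficient pair's ratio divided by R.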